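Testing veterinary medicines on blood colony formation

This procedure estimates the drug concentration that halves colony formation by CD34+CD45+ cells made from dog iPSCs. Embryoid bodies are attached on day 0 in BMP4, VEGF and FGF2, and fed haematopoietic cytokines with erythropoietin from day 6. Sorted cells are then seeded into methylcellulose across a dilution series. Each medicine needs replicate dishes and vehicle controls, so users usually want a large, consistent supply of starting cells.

1. Schedule the sort for day 7, counting from plating, with aggregation on day −1. Double positives are clearest on days 6–7, just as the cytokines go in, and can vanish by day 9. Older wells offer far more floating cells, but these become mostly erythroid. Seeding them would test the drug on the wrong population and could leave too few control colonies to fit a curve.

2. Confirm the day for each line by staining daily on days 5–9. The expected timing comes from one protocol and apparently one line. Examine floating and attached cells separately, because the better source is not established.

3. Calculate yield as viable cells per well multiplied by the double-positive fraction. Plate enough wells to cover every dose, allowing for sorting losses. Never extend the culture to make up numbers, since the target declines while total counts rise.

4. If only one sort is possible, start batches that will be 6, 7 and 8 days old on that date. This protects against a small shift in timing. The best batch will probably be about a day past its first round cells.

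5. Return floating cells to their wells at the day 6 feed. At harvest, add the gently dissociated attached layer unless the pilot advises against it. These untested precautions aim to avoid losing emerging cells.

6. Sort live, single CD34+CD45+ cells. Selecting on CD34 alone includes endothelial-like cells, and selecting on CD45 alone includes more differentiated blood cells.

7. Seed equal numbers from the same harvest across all doses, so that culture age cannot mimic a drug effect. Score after 14 days, divide counts by the vehicle mean, and fit the concentration giving 50%. Expect mainly small erythroid colonies in controls.

8. Report the result as sensitivity of primitive-like progenitors. These markers do not establish definitive stem cell identity, so the value may not apply to adult marrow.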